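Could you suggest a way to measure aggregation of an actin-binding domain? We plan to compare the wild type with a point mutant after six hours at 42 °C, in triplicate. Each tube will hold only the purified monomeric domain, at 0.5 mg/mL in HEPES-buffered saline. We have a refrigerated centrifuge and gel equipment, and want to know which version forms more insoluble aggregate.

The natural readout is a pellet, so I would first ask what else could carry your protein into it. A total exaggerates one ingredient whenever another contributes unnoticed. The weight that polymer-coated nanotubes lose on heating in oxygen can overstate their coating, probably because the tubes burn too.

In tissue, a mildly washed pellet may mostly contain working protein attached to actin, and can shrink even as aggregates become more common. That calls for harsher washes shown to remove actin and keep a known aggregate. But it requires filaments, and your tubes contain none. Your folded monomer will stay in solution.

Simple sedimentation will do. Spin at 20,000 × g for 20 minutes, rinse the pellet with buffer, and run equivalent portions of pellet and supernatant. Compare the percentage pelleted between the two versions.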